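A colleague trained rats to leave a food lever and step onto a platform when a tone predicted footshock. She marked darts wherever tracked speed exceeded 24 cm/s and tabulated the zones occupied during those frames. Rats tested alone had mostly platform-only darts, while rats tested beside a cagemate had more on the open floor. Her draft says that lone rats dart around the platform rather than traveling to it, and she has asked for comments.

Labeling only the fast frames is common, but it drops the slower start and finish of each movement. A rat that leaves the lever gently and sprints onto the platform gets scored as platform-only. Before keeping this conclusion, extract each track from 1 s before onset to 1 s after offset. Relabel it as platform, lever, both or neither, note the visit order, and report the group comparison both ways. If the difference fades, the groups may simply reach high speed at different points along the same route.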